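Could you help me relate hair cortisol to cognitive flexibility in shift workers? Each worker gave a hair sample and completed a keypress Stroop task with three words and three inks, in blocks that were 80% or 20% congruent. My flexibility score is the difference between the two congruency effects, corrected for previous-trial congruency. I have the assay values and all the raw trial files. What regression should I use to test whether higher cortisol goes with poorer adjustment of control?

Check the score first, because it may measure memory retrieval. Each word calls up the response from its most recent showing, often well before the previous trial, and speeds that response. Your proportions would turn this benefit into a "flexibility" score about 0.9 times its size without any change in control.

1. In the unfiltered files, link each trial to that word's latest showing within worker and block. Code `match` as +0.5 if the response given then is required now, and −0.5 otherwise.
2. Discard first showings and trials where the current, previous or linked response was wrong.
3. On these trials, fit a multilevel response time model with `cong * block_type`, then add `match`. Results elsewhere are inconsistent, so see for yourself how far the interaction falls.
4. Fit `cong * block_type * cortisol + match * cortisol`, with the corresponding within-worker random slopes where estimable.

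If the cortisol association disappears once the match terms enter, differences in retrieval could explain it. If it persists, your design still cannot separate control from learned word-response contingencies, so avoid labelling the score as control.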